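When does a sample stop changing? Residues of the drug metronidazole dwindle in refrigerated eggs over weeks, for unknown reasons. A reference compound added at extraction cannot reveal that earlier loss, so analysts freeze portions on arrival.

In DNA work, a copying enzyme called Dpo4 stays active while leftover primers, the short starter strands, are being digested. It builds them into unwanted double strands unless it is removed first. Both samples go on changing until someone intervenes.

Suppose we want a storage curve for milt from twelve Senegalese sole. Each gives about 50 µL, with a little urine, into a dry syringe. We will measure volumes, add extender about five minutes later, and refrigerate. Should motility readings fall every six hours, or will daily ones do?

Before scheduling anything, notice that a reactive mixture waits unprotected, so our first reading may already be a late one. Urine probably starts the sperm swimming prematurely, much as the lingering enzyme keeps working. Extender added afterwards, like the analyst's reference compound, misses the early loss. Our curve would start too low and understate storage life.

Unlike the enzyme, urine is practically impossible to keep out. So preload each syringe with 200 µL of modified Leibovitz extender and draw every drop straight in, urine included. Measure by subtraction, top up to four parts extender per part milt, and hold at 4 °C. Motility still falls within hours, so read at collection, six hours and 24 hours.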